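An optical trap can be used to find out which motor proteins a bead carries, by holding it against a track and watching it pull. Every pull may go one way, yet after tumbling freely the bead may go the other. Probably only one patch of motors was being sampled. Many observations of one setup can amount to a single trial.

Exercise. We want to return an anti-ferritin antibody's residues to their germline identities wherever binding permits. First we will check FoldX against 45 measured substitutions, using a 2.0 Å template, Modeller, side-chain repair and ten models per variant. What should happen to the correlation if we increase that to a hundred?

Solution. The extra observations all come from the original setup. Such repeats converge on that setup's answer, including its bias. Each model is another pull, and the builder is the bead's unchanged orientation. Expect a small gain and then a plateau, with shrinking error bars. The plateau may lie well below what FoldX can achieve, tempting us to dismiss it.

What converges is the performance of FoldX and Modeller as a pair. Substituting Rosetta can about double the correlation, a finding of limited scope that the bead analogy could not predict. Spend the computing time on twenty models per variant from each builder, including the parent. Hold template and minimization constant, repair and score both sets, and bootstrap the difference over variants before passing judgement on FoldX.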